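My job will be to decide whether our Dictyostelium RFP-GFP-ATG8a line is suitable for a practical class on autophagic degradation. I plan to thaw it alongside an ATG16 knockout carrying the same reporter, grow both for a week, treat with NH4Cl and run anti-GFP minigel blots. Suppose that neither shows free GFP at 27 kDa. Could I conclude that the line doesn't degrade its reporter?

I'd be rejecting something because one expected response was missing. That is only sound if every true positive gives the response, and a test with requirements of its own won't guarantee that. I'm reminded of heparin analysis, where an enzyme's failure to digest a fragment is read as evidence of a blocking sulfate. Many fragments without that sulfate resist anyway, some probably because the adjacent sugar doesn't suit the enzyme.

My test's own requirement is a break between RFP and GFP. Autophagy could be removing ATG8a perfectly well without making that break, and I'd throw away a useful line.

So I couldn't draw that conclusion. In NH4Cl-treated Dictyostelium, the autophagy-dependent product can be the unbroken RFP-GFP pair, about 54 kDa, with no free GFP visible. I mustn't dismiss it as an intermediate.

I'll use 100 mM NH4Cl twice for two hours each, with untreated controls, and image 20–100 kDa. If our construct follows that pattern, the 54 kDa band should bind anti-GFP and anti-RFP but not anti-ATG8a. I'll calculate RFP-GFP / (RFP-GFP + full-length) from background-corrected anti-GFP signals, and accept the line if it reproducibly exceeds the knockout.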